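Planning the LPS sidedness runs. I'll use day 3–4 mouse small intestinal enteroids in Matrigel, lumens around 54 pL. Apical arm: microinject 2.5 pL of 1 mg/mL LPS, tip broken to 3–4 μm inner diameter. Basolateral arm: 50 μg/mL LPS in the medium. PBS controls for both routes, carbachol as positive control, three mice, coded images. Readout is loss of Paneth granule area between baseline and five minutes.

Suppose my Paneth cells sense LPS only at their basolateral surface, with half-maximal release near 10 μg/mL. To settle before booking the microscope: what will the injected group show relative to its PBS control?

The injection delivers 2.5 pg of LPS, giving about 44 μg/mL in the lumen. That is over four times the basolateral half-maximal concentration, so leakage through the puncture deserves a calculation.

Inflation is only about 5%, making rupture unlikely. Taking a rough diffusion coefficient of 10 μm²/s for LPS aggregates, an open channel 4 μm wide and 20 μm long would pass only a few percent of the dose in five minutes. To reach 10 μg/mL outside, the entire dose would have to remain within 250 pL, a shell roughly 10 μm thick around the enteroid. Escaping LPS instead spreads roughly 100 μm over five minutes, into several nanolitres, so even total escape would average below 1 μg/mL. Reflux might briefly expose a cell beside the puncture, but should barely move the group mean.

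Puncture itself could provoke a little secretion, but the PBS injection shares that stimulus.

The injected group should therefore look like its PBS control, with little or no additional granule area loss. Injecting away from the scored crypts and excluding visibly collapsed enteroids is sufficient precaution. Bath LPS, supplied from an effectively unlimited reservoir, should trigger release once it has penetrated the Matrigel.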